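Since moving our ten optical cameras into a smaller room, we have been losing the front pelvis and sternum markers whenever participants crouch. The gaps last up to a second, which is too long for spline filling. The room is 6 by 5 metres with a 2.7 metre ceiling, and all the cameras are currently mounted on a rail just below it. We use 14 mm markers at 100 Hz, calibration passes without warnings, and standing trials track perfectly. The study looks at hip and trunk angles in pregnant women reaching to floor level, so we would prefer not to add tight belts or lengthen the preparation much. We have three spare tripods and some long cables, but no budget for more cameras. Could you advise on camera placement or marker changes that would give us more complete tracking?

Move three cameras onto the tripods. From the rail they all look down, so the trunk, abdomen and thighs hide the front markers during a crouch.

1. Put one camera ahead, about 0.4 m high, and two at roughly 45 degrees either side, 0.6 to 0.9 m high. Keep them about 2 m away, aimed at the crouched chest. Weight the tripods, tape down cables, mask opposing cameras and recalibrate.
2. Track the pelvis from behind, since the abdomen may hide the front markers from any angle. Keep both posterior iliac spine markers and add one on each iliac crest towards the back, or tape on a small sacral cluster. Neither needs a belt.
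3. Track the thorax with C7, T8 and two markers either side of the upper thoracic spine, clear of the shoulder blades.
4. Record a standing trial with all markers, then reconstruct the front ones from their segments. Repeat it at every visit as body shape changes.

The extra markers take only a couple of minutes. Pilot the deepest reach, checking that three markers per segment, not in a line, stay visible throughout. If the front pelvic landmarks are hard to mark, locate them with a pointer while standing.

For existing recordings, use rigid body filling wherever three other markers on the segment remain visible.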